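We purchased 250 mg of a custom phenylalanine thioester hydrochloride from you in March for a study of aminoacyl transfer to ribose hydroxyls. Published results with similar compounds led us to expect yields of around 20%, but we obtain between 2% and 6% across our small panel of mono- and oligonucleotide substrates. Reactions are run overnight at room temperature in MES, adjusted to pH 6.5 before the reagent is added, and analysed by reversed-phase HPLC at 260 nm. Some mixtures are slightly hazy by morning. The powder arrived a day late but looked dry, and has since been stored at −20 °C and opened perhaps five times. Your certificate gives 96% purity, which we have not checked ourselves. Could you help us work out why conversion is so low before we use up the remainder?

The likeliest cause is that the pH falls below 6.5 when the reagent goes in. The hydrochloride is acidic, its hydrolysis releases more acid, and a large excess can overwhelm MES. Please measure the pH of a complete mixture, both fresh and after standing overnight. If it is low, use 200 to 500 mM MES and readjust after adding freshly dissolved thioester, stirring well to avoid local alkalinity.

Your substrates may also contribute. Mononucleotides can react much less than plain nucleosides, probably because the phosphate's charge makes the ribose hydroxyls less acidic. This may not hold everywhere, so check it as below. Phosphodiesters react much like nucleosides, so it would not explain low yields with oligonucleotides ending in a free 2′,3′-diol.

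The next possibility is solubility. The haze could be the thioester free base, or breakdown products such as phenylalanine diketopiperazine or a disulfide. Spin it down, dissolve it in DMSO and check by LC-MS. If it is thioester, try 10 to 20% DMSO or acetonitrile in the reaction. If it is diketopiperazine, shorten the reaction and add the reagent in portions. Compare the total substrate and product area with time zero, too, in case your oligonucleotides are precipitating.

You may also be losing ester after it forms. Quench aliquots to about pH 3 to 4, keep them cold and inject promptly using a mildly acidic eluent. Count both the 2′ and 3′ esters, and extend the gradient, since they elute well after the parent.

Degraded powder is less likely, as a day's delay and five openings should not harm a dry salt. However, the certificate only describes it at release, so run an immediate proton NMR on 2 to 3 mg in deuterated DMSO, looking for free phenylalanine. A few percent would not explain your shortfall. Let the vial reach room temperature before opening to prevent condensation.

To conserve material, run two 50 µL reactions with one mononucleotide, one as before and one with the pH corrected, sampling at 2, 6 and 24 hours. Add a third with the matching nucleoside at the corrected pH, and adopt that as your model if it does better. At 200 mM thioester, the three need about 7.5 mg. Match the published concentrations as well as the equivalents, since dilution favours hydrolysis. If all stay low or the NMR shows degradation, please send us the data and lot number so we can investigate the batch.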